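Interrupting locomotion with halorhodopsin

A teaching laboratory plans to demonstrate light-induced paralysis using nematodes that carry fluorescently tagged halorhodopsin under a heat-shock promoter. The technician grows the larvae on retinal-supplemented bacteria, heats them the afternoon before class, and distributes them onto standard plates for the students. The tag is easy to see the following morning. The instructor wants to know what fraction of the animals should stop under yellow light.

An opsin works only if retinal is available while the protein is present. In C. elegans, free retinal apparently runs short within about 6 hours of withdrawal, but heat-induced Arch needs about 12 to become effective. Expect little or no paralysis here, however bright the tag. Keep the worms on bacteria containing 500 µM all-trans-retinal, in darkness, for 24 hours after heating. Loaded Arch then works for another day, and unloaded Arch can be rescued by about 3 hours of feeding. These timings are tentative for halorhodopsin, so rehearse with continuously fed and never-fed controls.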